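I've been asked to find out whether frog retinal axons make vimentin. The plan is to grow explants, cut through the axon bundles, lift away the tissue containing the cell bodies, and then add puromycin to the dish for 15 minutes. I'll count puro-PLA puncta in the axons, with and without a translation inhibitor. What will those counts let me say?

My first thought is that bath labelling can mislead with intact neurons. In rat cortical cultures, puromycin applied just to cell bodies gives axonal Rtn-1C puncta 750 µm away within 15 minutes. But my axons will be cut and their cell bodies gone before any puromycin arrives. Whatever drives that crossover, nothing remains attached that could supply labelled protein, so I have no need for compartment-restricted dosing. I'll label the whole dish, fix immediately, and read axonal puncta above the inhibitor background as locally synthesised vimentin.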